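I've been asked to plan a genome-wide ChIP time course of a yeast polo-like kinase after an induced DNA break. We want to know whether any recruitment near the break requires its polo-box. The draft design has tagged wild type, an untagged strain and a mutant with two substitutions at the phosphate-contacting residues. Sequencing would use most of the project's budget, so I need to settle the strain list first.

What would I conclude if that mutant stayed at the break? I couldn't conclude much. At cohesin in G2/M-arrested budding yeast, the pincer mutant Cdc5-H641A/K643M holds on to about 50–70% of its signal, yet docking on Scc1 accounts for virtually all recruitment. W517F/V518A/L530A nearly abolishes it there.

A break may involve another partner, so that gap is something for me to anticipate and measure. Even the triple mutant leaves subtelomeric signal.

I'll build its equivalent, with a repressible wild-type copy because the Cdc5 version can't sustain growth. Then I'll compare both mutants with the two controls by ChIP-qPCR at a few positions near the break, using three independent cultures. I also need matching soluble protein on a Western, though that won't vouch for folding.

If the pincer reaches background at normal abundance, it will do. If only the triple does, I'll sequence that one and seek confirmation through grouped alanine substitutions in a candidate partner that still binds chromatin. I'm holding the sequencing order until this pilot is done.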